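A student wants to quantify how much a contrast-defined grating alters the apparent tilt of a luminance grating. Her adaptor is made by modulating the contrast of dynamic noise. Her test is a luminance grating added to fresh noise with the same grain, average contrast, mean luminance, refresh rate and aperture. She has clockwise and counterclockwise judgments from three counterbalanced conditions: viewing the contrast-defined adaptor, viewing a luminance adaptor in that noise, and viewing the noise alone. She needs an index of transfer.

Suppose an observer answers clockwise whenever test orientation x, plus logistic internal noise, exceeds subjective vertical b. It follows that P(clockwise) = 1/(1 + exp(−a(x − b))), with a measuring precision.

Fitting the noise-only condition gives the resting bias, b₀. Each adaptor adds its own displacement, so the cross-class aftereffect is C = b(contrast adaptor) − b₀, and the within-class aftereffect is W = b(luminance adaptor) − b₀. Relative transfer is therefore C/W.

This ratio misleads when the background changes between adaptor and test for C alone. Had she shown her luminance gratings on plain gray, the loss of the noise could have reduced C while sparing W, and she would have needed to put noise behind them. Here, every display already contains statistically matched noise. Fresh samples count as a match, so neither term carries that penalty.

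She should calculate C/W for each observer as usual, confirm that W is comfortably above zero, and bootstrap trials for an interval. Reporting both shifts beside the ratio completes the analysis, with no new displays needed.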